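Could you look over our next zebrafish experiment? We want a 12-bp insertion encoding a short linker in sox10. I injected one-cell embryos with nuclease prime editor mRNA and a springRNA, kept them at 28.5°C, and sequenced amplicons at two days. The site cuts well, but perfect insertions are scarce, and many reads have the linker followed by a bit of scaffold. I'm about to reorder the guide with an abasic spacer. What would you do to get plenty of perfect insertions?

Spend the money on a pegRNA with a short homology arm. Your springRNA relies on end joining to close the far side of the insert, and that often goes wrong. An arm can anneal there, which is probably why it gives several times more exact insertions.

The spacer should remove much of the scaffold sequence, but expect about as many perfect alleles as you have now. Its benefit to yield in human cells has not been detectable in embryos, for unknown reasons. Here is what I would do.

1. Find the cut on the PAM-containing strand. Reverse-complement about 13 nt immediately downstream to get the homology template, and 10–13 nt immediately upstream to get the primer-binding site.
2. Follow the scaffold with the homology template, the reverse complement of your linker, and the primer-binding site, in that order. Keep this extension short at first, since longer ones can do worse.
3. Order it as an end-protected synthetic guide.
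4. Inject it as ribonucleoprotein, which is the better first try for 12 bp, and incubate at 32°C. Run your old guide under the same conditions.
5. Sequence about ten single embryos from each group, and sort the reads into exact, imprecise insertion, indel only and unedited. Anything with scaffold is imprecise.
6. Divide exact reads by all reads for yield, and by edited reads for precision. Choose the guide and the number of fish by yield, because precision can climb merely through the loss of faulty products.
7. Outcross the adults and sequence their offspring to measure transmission and confirm both junctions.

Few loci have been examined, so let your pilot have the last word. If indels turn out to be your main concern, consider the nickase editor PE2, which is cleaner but usually inserts less efficiently.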